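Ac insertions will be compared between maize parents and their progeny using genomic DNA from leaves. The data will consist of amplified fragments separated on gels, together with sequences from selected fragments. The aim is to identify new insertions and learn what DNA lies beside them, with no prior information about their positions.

Ligation and nesting add unnecessary work, since two rounds recover genuine Ac junctions. Round one will combine a tailed outward Ac primer with a walker (identical tail, ten degenerate bases, 3' six-base palindrome), annealing at 72°C for about 20 linear cycles and 55–65°C for one to three more. Products diluted 20- to 30-fold will receive 23–29 cycles with tail primer.

Each first-round primer will also be run alone and reamplified. When only paired reactions show bands, and several clones extend past the primer through Ac into flanking DNA, we will score the bands as insertions.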